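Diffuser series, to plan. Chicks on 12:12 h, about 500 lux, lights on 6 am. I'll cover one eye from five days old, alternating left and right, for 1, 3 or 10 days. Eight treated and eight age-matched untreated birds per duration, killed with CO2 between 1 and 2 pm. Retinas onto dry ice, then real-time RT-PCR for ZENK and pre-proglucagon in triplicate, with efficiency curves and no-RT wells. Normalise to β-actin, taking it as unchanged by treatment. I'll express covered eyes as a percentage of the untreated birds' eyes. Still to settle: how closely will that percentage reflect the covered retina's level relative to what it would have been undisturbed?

The percentage depends first on whether the untreated retina is a fair stand-in for the covered one. Separate, age-matched birds supply that baseline well. They account for development over the ten days and avoid any response shared with the fellow eye of a treated chick. Alternating sides balances left–right differences, and the slight dimming by the diffuser is part of the treatment.

In the living retina, both transcripts may vary over the day, and ZENK responds particularly strongly to light onset. Here every bird is collected seven to eight hours after lights on, within the same hour. To create or hide a substantial effect, expression would have to change by tens of percent within that hour, with the groups also collected in sequence. Such a steep midday change is unlikely, and interleaving the groups removes what remains.

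Between cage and freezer, ZENK could respond to restored vision or handling, or begin to decay. However, appreciable new message takes roughly ten minutes or more to accumulate, and CO2 exposure and dissection are common to both groups. With the diffuser left on until death and prompt freezing, little differential change is expected.

From frozen tissue to the final number, losses in dissection, extraction and reverse transcription largely affect target and β-actin together, or affect both groups alike. Any difference in tissue yield from the enlarged eye also divides out. The efficiency curves support the conversion from cycles to ratios, and the no-RT wells check for genomic DNA.

With β-actin unchanged as assumed, the percentage should closely reflect the covered retina's level relative to its undisturbed level, within ordinary biological and PCR scatter. A reading of 50% can be taken as about a halving of that transcript across the retina, in the early afternoon, at that duration of covering.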